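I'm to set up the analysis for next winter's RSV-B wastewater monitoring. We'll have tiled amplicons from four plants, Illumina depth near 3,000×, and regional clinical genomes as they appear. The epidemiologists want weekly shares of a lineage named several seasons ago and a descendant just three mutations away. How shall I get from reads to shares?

Several seasons is a long time for one definition to describe a changing population, especially with so narrow a gap between categories. If I treat something as constant when it has drifted, the calculation will put the drift into my answer. Lake ecologists get caught this way: they assume that their labelled ammonium stays undiluted, microbes release unlabelled ammonium, and oxidation rates come out low in every replicate.

My constant would be each lineage's root sequence. If today's parental genomes have picked up one of the descendant's three mutations, I could announce a replacement that isn't happening. I can't know the direction without knowing what circulates, and for RSV-B I have only a suspicion.

Still, one barcode per lineage can misassign abundance between neighbours, and neither my depth nor a bootstrap would tell me. I'll get a complete mutation-annotated tree, with inferred ancestors and the winter's genomes, and use WEPP to select and fit haplotypes. Those under 0.5% get merged into their nearest candidate, rarest first, so that I don't erase a real cluster. Lineage totals come after refitting. Before reporting any, I'll test this split on simulated mixtures of real recent genomes.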